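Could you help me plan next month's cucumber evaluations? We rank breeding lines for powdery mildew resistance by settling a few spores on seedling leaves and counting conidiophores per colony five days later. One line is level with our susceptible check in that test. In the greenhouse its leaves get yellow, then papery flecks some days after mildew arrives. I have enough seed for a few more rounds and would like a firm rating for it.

Those flecks suggest a response that your test may finish too soon to see. The fungus depends on living tissue, and a few spores may provoke cell death only slowly. Rate this line under heavier inoculum, after flecking begins.

Start with about 100 conidia/mm² and a seven-day harvest. Those figures are borrowed from one Arabidopsis mutant, so spend your first round adapting them to cucumber. Try 1, 20 and 100 conidia/mm², verified on agar-coated coverslips, and score by area on days five and seven. Compare the line with the check within each condition, and note when flecks emerge.

For the main round, harvest about three days after that onset. Take one leaf from each of at least ten plants per line and stain with trypan blue. Tally mature conidiophores in five random fields per leaf, even where tissue is dead or bare, and divide by the total area viewed, since crowded colonies cannot be separated.

Keep your usual test beside it to detect early resistance, include uninoculated seedlings, and repeat independently before assigning a rating.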